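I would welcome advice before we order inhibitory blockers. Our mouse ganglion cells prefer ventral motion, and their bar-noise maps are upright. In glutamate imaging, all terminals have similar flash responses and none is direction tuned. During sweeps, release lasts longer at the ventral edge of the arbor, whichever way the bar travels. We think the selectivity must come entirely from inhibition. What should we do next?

Longer motion responses despite matching flash kinetics suggest larger receptive fields at the exit edge. That arrangement can approach a timing gradient in strength while leaving the pooled map upright.

Before ordering anything, repeat the noise while imaging single terminals. Build their space-time maps and measure half-maximum width at the response peak, rotating the bars to separate size from elongation and inspecting the flanks for surrounds. Test whether width grows ventrally. The idea is model-based, so see whether summed terminal fits reproduce unused sweeps and lose selectivity when widths are made equal. Inhibition may still contribute.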